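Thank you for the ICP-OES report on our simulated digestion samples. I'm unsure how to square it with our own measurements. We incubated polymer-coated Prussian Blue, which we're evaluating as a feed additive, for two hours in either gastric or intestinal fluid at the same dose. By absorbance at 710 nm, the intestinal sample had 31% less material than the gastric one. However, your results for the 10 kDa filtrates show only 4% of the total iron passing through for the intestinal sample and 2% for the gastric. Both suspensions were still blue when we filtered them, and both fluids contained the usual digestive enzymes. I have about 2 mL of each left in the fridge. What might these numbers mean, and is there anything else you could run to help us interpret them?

The two results can both be right. Most likely, much of the 31% reflects the pH difference between the fluids. Going from acid to around pH 7.4 reversibly shifts Prussian Blue's band to shorter wavelengths and can lower it by roughly a fifth within seconds, probably because water bound to surface iron loses a proton. The size depends on your particles and intestinal pH, so the gastric sample can't serve as the 100% reference.

Some may also have broken down. The pigment is fairly stable in acid, whereas near neutral pH it can hydrolyze, and the liberated ferric iron forms hydroxide or phosphate solids or binds to proteins. The 4% therefore represents only small, soluble species, and the remaining pigment would still look blue.

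Breakdown should also release hexacyanoferrate, though, which carries nearly half the iron and ought to pass a 10 kDa membrane. A true 31% loss would put roughly 13 to 15% of the total in the filtrate, so your 4% suggests much less, unless it was retained too, by protein, coating or membrane. Aggregation or reduction to Prussian White could add to the gap. Turbidity could also have inflated the gastric reading.

On your side, scan both from 400 to 900 nm against enzyme-containing blanks. Then dose fresh fluids, read within a minute, and use each as its own 100% reference. A raised baseline suggests scattering, a gap present immediately suggests a medium effect, and one that grows over two hours at steady pH favors degradation. Also return a freshly dosed intestinal aliquot to the stock's pH. Recovering the stock's spectrum, after correcting for dilution, supports a reversible shift.

Here, I'd first run total iron on 0.2 mL of each well-mixed suspension, fully digested, to confirm equal concentrations. Alongside that, I'd spike fresh blank fluids separately with ferric iron and ferrocyanide, then incubate, filter and measure recovery. Poor recovery would show that filtration hides released iron, without using your samples. We could then treat 0.5 mL of each briefly with about 5 mM EDTA at neutral pH and refilter. Extra iron would support breakdown, provided it exceeds that from fresh particles treated identically, since EDTA can attack the pigment.

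Please send 1 mL of each, chilled and unacidified, plus some stock and 10 mL of each blank fluid. The leftovers may have kept reacting, so confirm the result with a fresh digestion. For a feed additive, include free cyanide in that run, since ICP cannot assess it.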